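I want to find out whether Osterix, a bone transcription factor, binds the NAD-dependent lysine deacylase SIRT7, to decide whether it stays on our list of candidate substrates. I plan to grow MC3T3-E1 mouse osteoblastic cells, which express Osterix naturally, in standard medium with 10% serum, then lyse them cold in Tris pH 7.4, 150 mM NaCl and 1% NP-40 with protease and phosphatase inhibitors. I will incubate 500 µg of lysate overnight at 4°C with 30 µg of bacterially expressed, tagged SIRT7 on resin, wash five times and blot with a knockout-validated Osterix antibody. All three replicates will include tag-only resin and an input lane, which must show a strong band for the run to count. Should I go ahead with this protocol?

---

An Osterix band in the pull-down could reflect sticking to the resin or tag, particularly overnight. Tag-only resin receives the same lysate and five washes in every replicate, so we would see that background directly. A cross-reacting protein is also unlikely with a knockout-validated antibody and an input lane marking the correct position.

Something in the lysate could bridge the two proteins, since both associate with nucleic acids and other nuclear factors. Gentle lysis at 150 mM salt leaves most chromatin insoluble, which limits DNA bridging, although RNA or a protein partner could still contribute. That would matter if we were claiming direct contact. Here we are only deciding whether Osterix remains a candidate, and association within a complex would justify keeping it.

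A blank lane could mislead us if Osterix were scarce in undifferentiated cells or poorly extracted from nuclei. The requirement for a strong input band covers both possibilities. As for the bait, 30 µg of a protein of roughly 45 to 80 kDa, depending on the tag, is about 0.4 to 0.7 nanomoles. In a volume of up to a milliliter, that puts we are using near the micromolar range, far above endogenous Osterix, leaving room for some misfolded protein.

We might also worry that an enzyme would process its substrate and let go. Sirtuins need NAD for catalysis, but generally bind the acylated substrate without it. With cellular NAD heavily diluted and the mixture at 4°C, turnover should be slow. That protects whatever acylated Osterix reaches the tube, but how much is there at harvest? In the living cells it has been sharing a warm nucleus with active sirtuins and plenty of NAD. If it really is a substrate, much of it may already be product, which enzymes often bind less tightly. Our antibody reports total Osterix, so a strong input beside a blank pull-down could lead us to discard a true substrate.

Inhibitors in the lysis buffer cannot put back a group already removed. We would have to block removal while the cells are still adding it. Whether this pair needs that help is an empirical matter, which comparing treated and untreated cells would reveal.

We should therefore give half the dishes the sirtuin inhibitor nicotinamide before lysis, using the customary starting exposure of 10 mM for 24 hours, and run both lysates on SIRT7 and tag-only resin. Each bound signal should be compared with its own input, since treatment may change abundance. I am confident that an untreated negative alone would not justify dropping Osterix.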